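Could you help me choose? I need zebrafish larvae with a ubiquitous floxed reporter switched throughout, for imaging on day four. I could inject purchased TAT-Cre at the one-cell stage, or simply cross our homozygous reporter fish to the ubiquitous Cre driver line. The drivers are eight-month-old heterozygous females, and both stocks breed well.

Half the offspring of that cross won't inherit Cre, so they might seem to depend on a small, unrenewed supply. Such supplies can run short before every lineage is converted. This probably explains why injected TAT-Cre takes about 1 ng, with half as much leaving mostly mosaics.

For that to matter, though, the starting supply has to be inadequate. Your drivers are the mothers, and a ubiquitous driver female loads her eggs well enough to convert reporter offspring fully, including those without her transgene.

Go ahead with the cross. Pair the driver females with reporter males, collect the eggs as usual and image on day four. You need neither an injection nor selection for the driver.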